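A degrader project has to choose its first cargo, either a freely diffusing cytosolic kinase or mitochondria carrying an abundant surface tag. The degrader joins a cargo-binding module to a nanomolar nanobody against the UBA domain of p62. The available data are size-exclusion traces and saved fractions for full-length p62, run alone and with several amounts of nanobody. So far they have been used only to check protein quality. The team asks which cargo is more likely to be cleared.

The choice depends on how many p62 subunits each degrader brings along, and the traces bear on that.

A p62 subunit weighs about 47 kDa and a nanobody about 13 kDa. A particle of n subunits with fractional occupancy f therefore has mass M = n(47 + 13f) kDa, where f = L/(L + Kd) for independent sites and L is the free nanobody concentration. With n fixed, saturation adds under 30 percent. But a UBA nanobody can reduce n despite an intact PB1 domain, and a severalfold fall overwhelms that gain. The complex then elutes later.

Each subunit carries one LC3-interacting motif, so a cargo recruiting s separate particles displays roughly s × n motifs. Capture requires many close together. If n collapses, a large, densely packed s must compensate.

Elution reflects shape as well as mass, so globular standards cannot give n for this partly disordered protein. Assess it by comparison instead.

1. Run assembly-defective p62 K7A/D69A and nanobody alone under the existing conditions.
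2. Make sure that the titration reaches excess over subunits, with L well above Kd.
3. Examine every fraction from the void through free nanobody. Full-length p62 reappearing at or just before the mutant indicates reduced n, though not necessarily monomers. Gels and recovery distinguish this from proteolysis or precipitation.
4. Count large particles by negative-stain microscopy, and count cellular puncta with and without bafilomycin A1. Persistent loss argues against faster clearance, although ubiquitin competition may also reduce puncta.
5. Compare soluble, oligomeric and mitochondrial mCherry-GFP reporters for red-only puncta and protein loss. Include a direct p62 fusion to the targeting module, and verify p62 and ATG5 dependence.

If assembly is lost, choose mitochondria, and find an oligomer-preserving binder for the kinase. If it survives, both remain candidates. Disruption is known from one nanobody and the necessary cargo density is unknown, so step 5 decides.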